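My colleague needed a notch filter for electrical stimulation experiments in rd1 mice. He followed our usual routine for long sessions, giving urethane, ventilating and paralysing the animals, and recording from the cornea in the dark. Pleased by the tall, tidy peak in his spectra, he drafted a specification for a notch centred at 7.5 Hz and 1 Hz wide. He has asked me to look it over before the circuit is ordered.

The order should wait, because a slow, sharp peak is what urethane produces in rd1 retina. Under ketamine/xylazine the rhythm lies at 10-15 Hz, in line with isolated retina, and is about 4 Hz wider, so this notch would miss most of it. Neither the ventilator nor paralysis explains the difference. He should record again under ketamine (87.5 mg/kg) and xylazine (10 mg/kg), with a validated top-up schedule and heart rate monitoring, and fit those spectra separately. Published support is slim and does not cover awake mice, so the circuit should be adjustable.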